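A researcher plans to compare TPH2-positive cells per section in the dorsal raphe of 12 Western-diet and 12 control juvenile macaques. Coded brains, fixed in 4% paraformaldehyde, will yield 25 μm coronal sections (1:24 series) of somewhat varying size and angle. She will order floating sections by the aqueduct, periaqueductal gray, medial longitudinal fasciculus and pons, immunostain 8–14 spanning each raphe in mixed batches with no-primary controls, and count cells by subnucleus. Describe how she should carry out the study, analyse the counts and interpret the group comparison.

She should proceed as planned, count blind, and calculate each animal's mean cells per section, overall and by subnucleus. She should compare groups by Welch's t-test (12 animals each), reporting confidence intervals and correcting for multiple subnuclei. A difference would indicate a diet-associated change in detectable TPH2-positive cells per section.

Could varying angles misplace sections along the raphe? They lie 600 μm apart, so four landmarks together should order them reliably, and the stained subnuclei confirm the level. Swapping neighbours leaves an animal's mean unchanged because the series spans the nucleus. Bias would require cutting or selection to differ by diet, which coding guards against, so the landmark method is adequate.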